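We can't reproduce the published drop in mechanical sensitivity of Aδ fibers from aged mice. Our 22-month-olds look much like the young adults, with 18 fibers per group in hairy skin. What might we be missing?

My first suspect is sampling, because a mechanical search misses the fibers that have lost the most sensitivity.

- Search electrically and compare the proportion of mechanically insensitive Aδ units at each age.
- Separate D-hairs from A-mechanonociceptors, since a different mix can hide an effect. Try this first on your existing data.
- Match the original skin region, strain, sex, ages and stimulus. Von Frey thresholds can look normal while sustained firing at high forces falls.
- If you used filaments, their wide spacing may hide a threshold shift. Check in A-mechanonociceptors by also measuring force at the first spike during a slow, feedback-controlled ramp.
- Check your power, since 18 fibers from a few mice is thin. If your confidence interval, allowing for clustering by mouse, includes the published effect, you need more animals.

If matched methods exclude that effect, believe your result. Aging affects afferents variably, and mice surviving to 22 months may be unusually healthy.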